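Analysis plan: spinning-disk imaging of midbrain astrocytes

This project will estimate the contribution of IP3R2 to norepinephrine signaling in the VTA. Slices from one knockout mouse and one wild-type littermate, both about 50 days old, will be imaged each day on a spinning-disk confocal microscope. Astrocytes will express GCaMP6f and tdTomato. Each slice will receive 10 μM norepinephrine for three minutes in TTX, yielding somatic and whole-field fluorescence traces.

Genotypes will be compared only after wild-type responsiveness is established on this instrument. Near-universal activation is possible, but findings conflict between laboratories without a known explanation. Absent responses will prompt a hippocampal positive control.

Somata will be outlined on tdTomato so that activity cannot influence selection. Traces will be expressed as (F − F0)/F0, with F0 fixed before treatment, since rolling correction could remove sustained signals. The 60-second analysis window will begin when whole-field fluorescence passes its baseline mean plus two standard deviations.

The primary outcomes will be maximum amplitude and area under the curve, summarized per mouse and reported as knockout-to-wild-type ratios, because absolute values depend on the optics. Traces will be displayed to distinguish oscillations from plateaus. Knockout peak frequency will not be scored.

The fraction of somata passing baseline plus four standard deviations will be secondary. Knockout VTA cells can lose around two thirds of their amplitude and still mostly qualify, so this fraction could falsely suggest that IP3R2 is dispensable. That expectation is provisional and will be checked against our first recordings.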